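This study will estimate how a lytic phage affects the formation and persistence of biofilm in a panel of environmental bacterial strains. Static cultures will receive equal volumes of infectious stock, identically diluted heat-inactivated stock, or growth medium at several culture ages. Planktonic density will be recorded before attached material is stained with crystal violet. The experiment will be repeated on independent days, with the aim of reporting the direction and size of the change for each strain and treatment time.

**Reference group.** Medium-treated wells will serve as the baseline throughout. Inactivated stock may itself raise biomass, in which case normalizing to it would understate stimulation, overstate removal, and possibly reverse the sign.

**Estimates.** Blank-corrected means will be obtained for infectious stock (P), heated stock (H), and medium (U) within each day, strain, and time. The primary outcome will be 100 × (P − U) / U. Heated stock will be analyzed as a second treatment using 100 × (H − U) / U. Both will be summarized across days with confidence intervals.

**Baseline check.** Existing evidence is limited and conflicting, so no heated-stock effect will be presumed. The analyst will report H/U for every condition and describe the baselines as interchangeable only where it lies close to one.

**Interpretation.** P versus H will be a secondary test of the effect of heating. The primary outcome describes the whole preparation, and attributing it to particles will require purified phage or phage-free lysate. Unexpected increases will be examined using OD600 and microscopy.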